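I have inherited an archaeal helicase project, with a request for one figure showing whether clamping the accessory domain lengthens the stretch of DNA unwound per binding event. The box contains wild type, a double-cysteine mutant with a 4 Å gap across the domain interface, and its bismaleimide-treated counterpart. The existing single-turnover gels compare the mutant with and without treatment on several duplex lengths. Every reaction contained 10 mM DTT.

A quick figure would label the untreated lanes "unclamped" and could wrongly suggest that clamping does little. I should expect those lanes to contain clamped enzyme, because a disulfide can close that gap unaided and may outlast 10 mM DTT.

My first job is therefore a reductant series. I will put all three proteins through 0, 10, 25, 50, 100 and 150 mM fresh DTT, sampling within the first minute so that completed reactions do not conceal differences. The bismaleimide sample stays clamped and tells me whether DTT harms unwinding generally. If only the untreated mutant weakens, I have evidence of a disulfide.

I will plot untreated over crosslinked activity, pick the least DTT and incubation time that reach the lower plateau, and repeat the length series with that concentration present in both samples. I should be prepared to go beyond 50 mM, though that number comes from a single helicase and may not transfer. Before labeling any lane, I will acid-quench a reaction, alkylate it in denaturant, and compare it with oxidized and reduced standards on a nonreducing gel.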